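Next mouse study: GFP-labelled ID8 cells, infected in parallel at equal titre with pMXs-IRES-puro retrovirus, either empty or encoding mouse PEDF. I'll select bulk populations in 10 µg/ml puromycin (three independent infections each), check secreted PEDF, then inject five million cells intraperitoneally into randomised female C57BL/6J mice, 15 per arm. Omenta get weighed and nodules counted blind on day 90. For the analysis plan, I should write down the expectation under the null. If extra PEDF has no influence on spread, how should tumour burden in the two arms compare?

The pMXs-IRES-puro vector integrates into dividing cells and expresses the insert and puromycin resistance from one transcript. Selection therefore yields a mixture of many independently transduced cells, each with its own integration sites. Bulk populations average out insertion effects and clonal quirks, and three separate infections per arm guard against one population drifting by chance.

GFP and the resistance enzyme are foreign proteins in C57BL/6J mice, so could an immune response to them skew the comparison? It might lower tumour take overall, but both arms carry both proteins and undergo the same selection. The only added product is mouse PEDF, a self protein. There is no good reason to expect rejection to favour either arm.

Under the null, tumour burden should be the same in the two arms apart from sampling variation. The expected PEDF-to-empty ratio is about 1 for both omental weight and nodule count at day 90. Individual mice may differ widely, but the three PEDF populations should intermingle with the three controls, with no consistent direction.

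I'll allocate five mice to each population and include infection as a random effect, analysing log omental weight and using a negative binomial model for nodules. Each result will be reported as a ratio with its 95% confidence interval. With increased secretion confirmed, a clear difference that holds across the independent infections would count against the null and be attributable to PEDF.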